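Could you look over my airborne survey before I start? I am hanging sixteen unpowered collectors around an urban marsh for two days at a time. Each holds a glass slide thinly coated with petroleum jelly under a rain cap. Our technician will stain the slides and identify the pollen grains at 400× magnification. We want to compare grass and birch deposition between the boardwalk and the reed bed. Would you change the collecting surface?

Keep your greased slides. Coatings become a concern when the catch must go through DNA extraction and PCR. In airborne vertebrate surveys, greasy gauze can yield fewer taxa than dry cotton with a suitable kit, and adhesive seals can give off-target bands. Your technician will recognise grains by their shape, so there is no extraction or amplification to upset. The jelly usefully holds them where they can be seen.

Here is how I would proceed.

1. Put eight collectors in each habitat, at matching heights and orientations, and expose them simultaneously.
2. Carry slides in a closed box, with an unexposed coated slide as a blank.
3. Stain and mount them all alike, then count the same number of evenly spaced traverses on each.
4. Divide each pollen count by the area examined and the exposure time to get grains per square centimetre per day.
5. Compare habitats within each sampling period, treating collectors as the replicates.

Record wind and rain too, since both affect how much pollen settles.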